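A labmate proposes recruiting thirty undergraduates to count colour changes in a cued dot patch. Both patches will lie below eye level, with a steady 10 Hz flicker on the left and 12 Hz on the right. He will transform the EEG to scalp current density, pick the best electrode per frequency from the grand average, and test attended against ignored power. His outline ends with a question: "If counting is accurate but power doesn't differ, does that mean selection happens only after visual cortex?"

That result would show only that no change was detected at two electrodes. Your grand average will select a site contralateral to each patch, since that is where the response peaks. With these stimuli in current density, however, the attentional increase is ipsilateral. You could obtain your null while attention was clearly altering the response across the midline. A grand average is even-handed between conditions, but it cannot tell you where they differ.

Please replace the main test. Make individual attended-minus-ignored maps of evoked power and inter-trial coherence for each frequency, and evaluate them over the complete montage with a two-tailed cluster-based permutation test, using 1,000 permutations. Show both conditions next to the subtraction.

Then set each best electrode against its mirror partner, at the tag and the surrounding bins. A reliably bigger mirror effect that is specific to the tag and shared by coherence means that your original electrode understates the modulation. A broad alpha power difference without increased coherence points to spontaneous alpha.

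Drop the inference about late selection, and proceed with the revised analysis.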